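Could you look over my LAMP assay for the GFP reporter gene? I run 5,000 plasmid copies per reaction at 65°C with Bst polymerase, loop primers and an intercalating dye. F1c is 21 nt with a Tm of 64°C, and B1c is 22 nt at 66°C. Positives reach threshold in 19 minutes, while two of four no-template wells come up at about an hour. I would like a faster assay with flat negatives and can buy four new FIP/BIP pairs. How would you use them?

I would put all four into progressively shorter stems. Small adjustments around 21 nt can miss the improvement, which often lies at 12-17 nt. A stem closes on its own strand, so it is probably more stable than its calculated Tm suggests.

1. Delete bases from the 5′ ends of both F1c and B1c, preserving F2, B2 and your other primers.
2. Aim for about 17 nt/57°C, 15-16 nt/52°C, 14 nt/47°C and 12 nt/40°C, using each stem's own nearest-neighbor Tm. Leave AT-rich stems slightly longer, and examine the whole oligos carefully for dimers.
3. Run every pair for 90 minutes with replicated plasmid and no-template wells. Include the shortest, as it is sometimes the only clean one.
4. Sort pairs by their worst negative: essentially flat, faint at endpoint, rising after 45 minutes, or rising sooner. Pick the fastest in the best group, or move along the gene if none is clean.
5. Follow up with about 20 negatives and a titration in your actual sample material. These targets come from a narrow range of conditions, and they do not guarantee your detection limit.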